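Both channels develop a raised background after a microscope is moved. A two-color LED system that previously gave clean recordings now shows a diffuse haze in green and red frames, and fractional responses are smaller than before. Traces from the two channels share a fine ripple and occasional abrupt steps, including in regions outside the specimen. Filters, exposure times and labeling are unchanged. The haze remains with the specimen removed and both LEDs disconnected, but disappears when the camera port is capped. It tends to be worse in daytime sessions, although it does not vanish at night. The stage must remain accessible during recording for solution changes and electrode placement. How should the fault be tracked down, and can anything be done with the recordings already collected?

Room light is getting into the detection path. Daylight explains the daytime increase, lamp flicker the ripple, and switching or shadows the steps.

With the LEDs off, watch the live mean while turning off lamps and monitors and covering windows. Then cap the objective. If the haze goes, fit blinds and a blackout curtain with a hand flap around the stage. If it stays, sweep a flashlight over the eyepieces, unused ports and camera coupling, and seal the leaks.

Old recordings are partly recoverable if unsaturated. Subtract a specimen-free region frame by frame in each channel, then recalculate ΔF/F, since the added light inflated the baseline. For uneven haze, subtract the camera offset, then an offset-corrected LEDs-off image scaled to that region. The extra shot noise remains, and segments with residual steps should be excluded.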